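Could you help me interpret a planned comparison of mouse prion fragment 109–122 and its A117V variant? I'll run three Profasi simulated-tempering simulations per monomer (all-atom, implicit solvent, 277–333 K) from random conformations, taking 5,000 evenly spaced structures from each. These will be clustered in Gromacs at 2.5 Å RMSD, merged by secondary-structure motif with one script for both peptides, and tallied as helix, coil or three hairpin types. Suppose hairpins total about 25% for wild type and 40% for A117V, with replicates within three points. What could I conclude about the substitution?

Let's follow a conformation from the simulation to the tally. It starts as a random chain, and a 14-residue peptide should fold and unfold readily under tempering. Trapping is possible, but three independent starts agreeing within three points make it a poor explanation for a fifteen-point gap.

Next we save it, at whatever temperature the run has reached. Evenly spaced snapshots therefore mix the whole 277–333 K ladder. Could one peptide simply have spent longer in the cold? If hairpin content varied by, say, thirty points across the ladder, we would need about half the sampling to shift from one end to the other. Reasonably tuned weights give nearly flat occupancy, so that is unlikely, and the temperature histograms will show it directly.

Then we cluster and merge. At 2.5 Å, a bent coil can join a hairpin cluster, a frayed hairpin can be counted as coil, and small clusters can be left out. To create the whole gap, though, we would need a net bias of about 750 structures in every 5,000, favouring one peptide each time. Both have the same backbone length and pass through the same script, so errors should largely be shared. Swaps among the three hairpin types also vanish from the total. Keeping all frames in the denominator and checking per-frame secondary structure would confirm this cheaply.

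We can conclude that, in this model, A117V shifts the monomer towards β-hairpins, consistent with valine's greater strand propensity. The odds double, from 1:3 to 2:3, corresponding to roughly 0.4 kcal/mol, a plausible effect for one substitution. We should report the percentages as averages over the ladder, or reweight them to one temperature. The result suggests a route to easier aggregation, but it does not establish aggregation or the behaviour of full-length protein.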